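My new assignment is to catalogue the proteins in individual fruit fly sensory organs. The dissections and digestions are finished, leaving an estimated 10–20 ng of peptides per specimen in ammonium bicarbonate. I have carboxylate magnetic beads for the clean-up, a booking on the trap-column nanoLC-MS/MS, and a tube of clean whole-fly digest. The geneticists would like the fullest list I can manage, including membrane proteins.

A catalogue made in a hurry would omit peptides that were in the specimens but disappeared during clean-up, probably by sticking to surfaces. Reaching for SDS to keep them dissolved could make it far shorter. The beads cope with 5% SDS when there is 250 ng of peptide, but near 10 ng I should expect 1% to broaden peaks and wipe out around three quarters of the identifications. Only about 0.1% clears adequately there.

What I need is polyethylene glycol, present before binding starts. I usually treat it as a contaminant, but with a trap in line a little can more than cancel the losses, especially for hydrophobic peptides.

My stock will be 2% total PEG in water, with sizes 200, 400, 600, 3000, 4000 and 8000 contributing equally. Putting 0.75 µL into 14.25 µL of digest gives 0.1%, and a tenfold diluted stock gives 0.01%. I won't go higher, since excess PEG can reduce the benefit.

Next come 6 µL of washed beads at 50 µg/µL, half hydrophilic and half hydrophobic, and 399 µL of acetonitrile to make 95%. I pipette to mix, let binding proceed for 5 minutes, collect on the magnet for 2 and throw away the liquid. Two resuspensions in 500 µL acetonitrile wash the beads. I then elute with 54 µL of 2% acetonitrile, repeat, and spin the combined eluates for 10 minutes at 20,000 × g. The supernatant is concentrated and acidified, ending in a vial containing 0.001% PEG 20,000.

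This approach rests on limited work with plant material, so the whole-fly digest goes first. I'll process 10 ng triplicates with 0, 0.01 and 0.1% PEG and run unprocessed aliquots beside them. Plotting peak widths and log2 intensity ratios against retention time will expose broadening or poor recovery of late eluters. The specimens get the smallest dose that delivers the whole improvement.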